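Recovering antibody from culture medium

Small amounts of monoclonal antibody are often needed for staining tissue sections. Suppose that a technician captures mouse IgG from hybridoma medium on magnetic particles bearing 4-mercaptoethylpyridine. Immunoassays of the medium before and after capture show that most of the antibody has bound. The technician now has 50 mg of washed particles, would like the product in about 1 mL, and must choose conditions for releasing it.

The customary choice is 50 mM acetate at pH 4, followed by further acidification, but both can fail in so dense a slurry. Buffer strength and particle concentration may matter more. A better starting point is ten minutes of mixing in 2.5 mL of 0.5 M total acetate at pH 4, giving 20 mg/mL. Release can then rise from a small fraction to most of the bound antibody, although purity declines. Findings vary among laboratories and may not extend to mouse IgG, so compare weak and strong acetate on aliquots by immunoassay and electrophoresis.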